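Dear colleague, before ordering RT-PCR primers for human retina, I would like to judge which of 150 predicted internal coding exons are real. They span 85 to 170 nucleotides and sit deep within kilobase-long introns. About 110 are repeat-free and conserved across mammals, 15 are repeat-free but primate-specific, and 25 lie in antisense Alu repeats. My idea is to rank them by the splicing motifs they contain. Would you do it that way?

I would score each against its surroundings. Real human coding exons average more enhancers and fewer silencers than unused lookalikes, and their flanks lean the opposite way, which your ranking would miss.

Scan the sense strand with the combined hexamer lists, ESScomb for silencers and ESEcomb for enhancers. For each, find the covered fraction of the candidate, De, ignoring 3 bases at either end. Find the same fraction, Di, in 200 pooled intronic bases, 100 per side, starting beyond the nearest 20 upstream and 6 downstream. The score is (De − Di) / max(De, Di), with 0/0 counted as zero.

Among conserved candidates, favor silencer scores below −0.216 or enhancer scores above +0.136. Each gives about 70% accuracy on balanced human sets, with silencers gaining roughly ten points from the flanks.

Young non-Alu exons show weaker contrast, so keep low-ranking primate-specific candidates. Unused antisense Alu segments this long pass the silencer cutoff on average. Compare your 25 with such segments, although that comparison's accuracy remains undetermined, and let RT-PCR decide.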